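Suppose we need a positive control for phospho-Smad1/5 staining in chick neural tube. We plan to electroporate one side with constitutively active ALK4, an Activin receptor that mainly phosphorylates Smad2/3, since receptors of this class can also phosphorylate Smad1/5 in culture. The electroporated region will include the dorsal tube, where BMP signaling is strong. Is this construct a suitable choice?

Write the signal in electroporated cells as S = fB + A, where B is the normal BMP contribution, f is the fraction retained, and A is what the construct adds. Expecting a brighter side takes for granted that A exceeds any loss, (1 − f)B. Yet the activated fly Activin receptor, which raises phospho-Mad in Mad-overexpressing cultures, wipes out the wing pouch gradient. ALK4 might do likewise in chick.

Loss is most visible where B is largest. Therefore divide dorsal intensity on the electroporated side by that on the opposite side, and compare with empty-vector embryos stained alongside, using BMP receptor knockdown as a reference. A reduced ratio means that the construct inhibits BMP signaling.

One sum cannot determine both f and A, and a fall leaves open whether ALK4 is capable of adding signal. To ask that, deplete Smad2/3 with and without ALK4, then see whether any exposed signal survives BMP receptor knockdown.

A staining control needs a predictable signal, so use the untreated dorsal tube and leave ALK4 out of that role.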